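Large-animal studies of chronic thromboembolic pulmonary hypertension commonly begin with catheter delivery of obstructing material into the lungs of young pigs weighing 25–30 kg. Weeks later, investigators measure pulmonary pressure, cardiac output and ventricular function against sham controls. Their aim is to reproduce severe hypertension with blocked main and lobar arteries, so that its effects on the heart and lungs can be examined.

Cut sterile size 0 silk into strands 15 cm long. Long strands form persistent proximal plugs, probably by tangling. Clot dissolves, beads lodge peripherally, and short silk pieces should not be assumed to substitute. No added clot, beads, ligation or pressure-raising drugs are needed.

1. Prepare 30 strands per session, expecting to use 15–30.
2. Ventilate the anesthetized pig with room air at normocapnia, so that altered vascular tone does not distort readings.
3. Advance a long 6 Fr sheath into one pulmonary artery. Replace its valve with a Y-connector and insert a thin catheter to record mean pulmonary artery pressure (mPAP).
4. Load one strand into a 10 mL syringe of saline, flush forcefully, and repeat.
5. Treat one side each week, in the order left, right, left. On the right, inject beyond the cranial lobe branch to keep it open.
6. Stop when mPAP exceeds 40 mmHg in the first session, 45 in the second or 50 in the third. Stop earlier if cardiac output falls, mean systemic pressure drops below 60 mmHg, or occlusion is complete.
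7. Reassess four weeks after the final session. Expect mPAP near 50 mmHg, output about a third below that of shams, and right ventricular ejection fraction around 35%. Because wedge pressure may mislead, calculate resistance as (mPAP − left ventricular end-diastolic pressure) / cardiac output, expecting roughly 10 Wood units.
8. Confirm proximal plugs by angiography and necropsy, and examine the spared lobe for arteriolar medial thickening. If pressure is low, locate the silk before adding another insult.

Plan for some deaths from acute right ventricular failure despite these precautions. The evidence is thin and 15 cm is not proven optimal, so run a pilot, particularly in females or other breeds or sizes. Silk provokes foreign-body inflammation and imperfectly mimics organized thrombus. At four weeks, the ventricle is compensated and without fibrosis, so this does not model overt failure.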